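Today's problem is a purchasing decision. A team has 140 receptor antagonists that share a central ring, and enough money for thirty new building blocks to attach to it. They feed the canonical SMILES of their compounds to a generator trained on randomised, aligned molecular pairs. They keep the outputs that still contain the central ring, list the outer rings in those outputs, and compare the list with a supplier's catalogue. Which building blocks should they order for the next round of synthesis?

A hurried shopping list would probably favour rings they already own and miss alternatives the model could have offered. Think about how this generator learned. Its paired strings often started alike, and it writes left to right, so it appears to copy the opening and save its edits for later. Canonical strings frequently open in an outer ring. That ring gets copied and looks like a recommendation, while outputs with an edited centre disappear in the filter.

So before we buy anything, we generate again with the core at the front. This is the change that matters most, and it can multiply the known scaffolds recovered by sampling several times over.

First, find the core atoms with a substructure query. Next, permute the numbering again and again with RDKit's RenumberAtoms, writing SMILES with canonical=False. Inspect _smilesAtomOutputOrder and choose one string per antagonist in which the core atoms lead. If branches always intrude, choose whichever gets through the core fastest. Why not simply root the string there? Because the path may wander into a substituent after one atom.

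If you control the decoder, hand it those opening core tokens as a fixed start. That helps a little more, as long as you lock in no substituent and leave the coupling sites open. Then sample thousands of outputs per input, multinomially at temperature 1.2, throwing away partial strings that cannot be completed validly.

This advice rests on little evidence, so test it before spending money. On a few inputs, compare canonical, randomly rooted, core-first and forced starts, using sampling and beam search at the intended budget. Score the share of known Bemis–Murcko scaffolds each input recovers, leaving its own out of both counts. Average the shares and note pooled recovery separately. Once recall and core retention have both risen, run the whole series, list the outer rings, and open the catalogue.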